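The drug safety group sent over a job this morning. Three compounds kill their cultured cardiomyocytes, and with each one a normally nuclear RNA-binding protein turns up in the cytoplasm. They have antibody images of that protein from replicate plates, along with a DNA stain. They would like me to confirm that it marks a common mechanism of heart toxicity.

First I must image a related, similarly sized nuclear protein under all three compounds and vehicle, using the same cells, staining method and times before rupture. Their plates cannot distinguish targeted relocation from nuclei spilling soluble contents, and DNA stays put either way. If a compound shifts both proteins, I will call its effect nonspecific. If it shifts only theirs, I will call it selective against that relative. Checking just one compound would settle nothing about the others, since identical pictures can arise by different routes.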